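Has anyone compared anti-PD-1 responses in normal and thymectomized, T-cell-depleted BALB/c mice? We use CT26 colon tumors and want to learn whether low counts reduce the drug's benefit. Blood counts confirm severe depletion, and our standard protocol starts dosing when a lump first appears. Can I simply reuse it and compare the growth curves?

Pilot several starting sizes, including 100–200 mm³, with anti-PD-1 alone and isotype in both hosts. A few functional T cells can suffice against tiny immunogenic tumors, so early dosing may conceal a deficit. If larger tumors fail to respond even in normal mice, try local irradiation plus cisplatin in every arm, two days before antibody. This can reveal a benefit in controls that severely depleted animals lack. The advice rests on limited MC38 evidence, and laboratories disagree about large tumors even there, so establish the doses and informative size yourself for CT26.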